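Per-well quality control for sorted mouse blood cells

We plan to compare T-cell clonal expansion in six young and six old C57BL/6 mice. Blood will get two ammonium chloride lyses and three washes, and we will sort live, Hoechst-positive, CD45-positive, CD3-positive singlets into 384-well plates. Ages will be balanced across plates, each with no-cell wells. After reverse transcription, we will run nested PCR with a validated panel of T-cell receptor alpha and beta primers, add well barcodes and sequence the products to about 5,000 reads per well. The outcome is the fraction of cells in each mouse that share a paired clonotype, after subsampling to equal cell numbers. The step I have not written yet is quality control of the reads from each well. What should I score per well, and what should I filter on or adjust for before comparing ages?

Your reads will be T-cell receptor amplicons, so the usual single-cell scores, such as genes detected and mitochondrial fraction, have no meaning here. The same goes for haemoglobin fraction. Lysing blood releases globin RNA, but your primers do not target it, and the washes and nucleated CD45-positive gate should remove most red cell material anyway.

Read count is only a rough guide. A well contains perhaps two to four rearranged sequences, so 5,000 reads is far more than you need to identify them, and extra depth mostly reveals errors and stray molecules. Nested PCR also tends to plateau, which lets a trace contaminant in an empty well produce a convincing pile of reads. Depth is therefore useful as a minimum requirement, but I would not regress it out.

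The more serious risk is false sharing. An expanded clone in an old mouse could contribute stray RNA or amplicons to failed wells and so appear larger still. Balanced plates protect against batch effects, but do not remove that bias. Requiring both chains helps, and your no-cell wells show the background. Identical nucleotide pairs appearing in different mice are another warning, whereas sharing within a mouse is your outcome and must be kept.

Overly strict purity filters can mislead too. Real T cells can express two productive alpha chains, and often carry a nonproductive rearrangement. Two strong productive beta chains are less common and more suggestive of a doublet.

I would collapse sequencing errors, then score each chain for supporting reads, productivity and the fractions belonging to its top two sequences. Keep wells with one dominant productive beta and one or two productive alphas. About 50 reads per chain, with 80% of productive reads explained by the accepted sequences, is a reasonable provisional cutoff. Finalise it against the no-cell wells while blind to age, and report paired recovery per mouse, since subsampling cannot correct selective dropout. Then define clones by V gene, J gene and junction nucleotide sequence in both chains, and subsample the passing cells equally. I am fairly confident you need no further adjustment before comparing the six mice in each group.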